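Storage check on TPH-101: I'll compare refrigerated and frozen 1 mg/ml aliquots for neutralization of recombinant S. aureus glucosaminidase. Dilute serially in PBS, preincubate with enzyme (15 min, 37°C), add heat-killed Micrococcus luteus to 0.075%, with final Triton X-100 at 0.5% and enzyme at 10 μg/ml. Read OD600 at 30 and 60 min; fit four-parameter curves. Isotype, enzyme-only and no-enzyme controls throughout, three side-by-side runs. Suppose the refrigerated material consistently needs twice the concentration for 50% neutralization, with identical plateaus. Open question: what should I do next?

The substrate is heat-killed M. luteus, so falling OD reports cell wall digestion and may not track lysis of living S. aureus. That would matter for predicting protection, but this comparison only asks how well two aliquots inhibit the same enzyme. Both face the same suspension in the same runs, so the substrate cannot plausibly create a consistent twofold gap between them. Live cells are unnecessary.

A reproducible shift with identical plateaus means that the refrigerated material has about half the potency of the frozen material per nominal microgram, while still reaching the same maximal inhibition. The simplest explanation is that about half as much active antibody remains.

Next, switch to single-use frozen aliquots and retire the refrigerated stock from quantitative work. To find the cause, spin both samples and measure A280. Half the soluble protein would point to precipitation or adsorption. If the concentrations match, use size-exclusion chromatography for aggregates and SDS-PAGE for fragments. Record how long the stock was refrigerated, and keep a frozen aliquot as the reference for future storage checks.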